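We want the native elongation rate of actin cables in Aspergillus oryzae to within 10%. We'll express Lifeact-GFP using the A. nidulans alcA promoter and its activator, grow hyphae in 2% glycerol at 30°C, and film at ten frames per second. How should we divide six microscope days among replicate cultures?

Missing fast events is the common concern, but ten frames per second should be ample.

Every replicate, though, will contain a label bound to the moving structure, and any disturbance it causes will survive averaging. Bacterial heme sensors illustrate this: one that consumes heme can reverse a mutant's difference from wild type even uninduced, possibly through leaky expression.

In A. nidulans, alcA on glycerol makes enough Lifeact to slow cables about sixfold. For your species that is only a suspicion, but you risk a precise underestimate.

Spend two days calibrating. In A. nidulans, 2% threonine plus 0.01% glucose gives lower expression than glycerol and largely restores dynamics, so compare that mixture and neighbouring glucose levels with glycerol. If Lifeact is interfering, dimmer cells should have faster cables. Use the dimmest trackable condition for independent cultures on the remaining four days, but claim 10% accuracy only if it agrees with a separate strain with native-level GFP-tropomyosin, since even dim Lifeact may slow cables by about a quarter.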